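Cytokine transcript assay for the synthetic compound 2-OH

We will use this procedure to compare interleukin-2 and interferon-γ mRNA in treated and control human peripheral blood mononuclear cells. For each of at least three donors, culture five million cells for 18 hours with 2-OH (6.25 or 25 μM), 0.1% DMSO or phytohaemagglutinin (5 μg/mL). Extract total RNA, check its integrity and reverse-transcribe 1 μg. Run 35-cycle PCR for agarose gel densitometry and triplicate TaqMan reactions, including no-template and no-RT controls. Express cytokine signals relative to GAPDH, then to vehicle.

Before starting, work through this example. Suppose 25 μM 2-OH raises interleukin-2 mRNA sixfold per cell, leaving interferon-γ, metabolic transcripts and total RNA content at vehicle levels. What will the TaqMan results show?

TaqMan will show about a sixfold rise in interleukin-2 with 25 μM 2-OH, while interferon-γ stays at about 1.0 relative to vehicle.

Total RNA per cell is unchanged, so 1 μg represents the same number of cells in both samples. With near-perfect doubling per cycle, six times as much interleukin-2 template crosses the threshold about 2.6 cycles earlier.

Normalisation would distort this if 2-OH also changed GAPDH, as can happen when activated lymphocytes increase glycolysis. Here, however, metabolic transcripts remain at vehicle levels, and GAPDH is one of them. Its threshold cycle (Ct) therefore stays the same, making it a sound reference for this comparison.

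For interleukin-2, ΔΔCt is about −2.6, and relative expression is 2^2.6, or approximately 6. For interferon-γ, ΔΔCt is about zero, giving a value of 1. The no-template and no-RT controls should show no meaningful amplification. Calculate each donor against that donor's own vehicle sample, and expect the values to scatter around these figures.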